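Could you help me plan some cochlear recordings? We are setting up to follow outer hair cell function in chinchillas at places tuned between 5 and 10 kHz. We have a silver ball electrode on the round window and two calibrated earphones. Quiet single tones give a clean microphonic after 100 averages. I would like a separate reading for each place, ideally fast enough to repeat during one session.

Use a 55 dB SPL suppressor to select each place, stepping from 5 to 10 kHz. From the other earphone, play a 30 dB SPL probe at that frequency divided by 2.1, roughly 2.4 to 4.8 kHz. Your reading is the complex probe-frequency response without the suppressor minus the response with it. File it under the suppressor frequency, because that is where cells are being saturated.

The spacing determines whether this fits your session. Nearly equal tones isolate the probe's peak region, whose currents largely cancel, leaving a signal around 18 dB below the microphonic for a 4-kHz probe. Wide spacing isolates currents that add, leaving it around 8 dB below.

For a deficit of D dB and independent noise, allow 100 × 2 × 10^(D/10) averages per condition to keep your present quality. That means about 1,300 rather than 12,500.

These estimates have limited support, so pilot several neighboring frequencies twice. Look for agreement within about 5 dB and a 6-dB margin over noise, estimated as half the difference between runs.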